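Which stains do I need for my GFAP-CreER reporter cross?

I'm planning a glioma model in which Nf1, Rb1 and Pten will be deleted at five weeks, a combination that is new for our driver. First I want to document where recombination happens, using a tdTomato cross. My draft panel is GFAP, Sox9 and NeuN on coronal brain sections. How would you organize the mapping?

Best answer: Add CD31, collect skin as well as brain, and search the vessels for rare labeled cells. Your panel could miss recombination in endothelium.

One GFAP-CreER line reaches a few skin endothelial cells. It gives no cutaneous vascular lesions with Pten/Trp53 deletion, yet nearly every mouse develops angiosarcoma when Ptpn12 is deleted too. That may not carry over to your line or genes, so check your own animals.

Induce reporters on your intended schedule, with uninduced and Cre-negative controls. Stain 12 µm frozen sections with anti-CD31 at 1:100, using tyramide amplification. Find the vessels before looking at tdTomato, and confirm candidates in confocal stacks so that you don't count neighboring cells. Cover several sites and mice. Zero positives among N endothelial cells gives a 95% upper bound near 3/N, assuming independent labeling, which is only a detection limit for that sampling.

If you find even a few labeled endothelial cells and the Cre-negative tissue has none, treat endothelium as a possible tumor source. Schedule checks for dark skin lesions and look for internal tumors at necropsy.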